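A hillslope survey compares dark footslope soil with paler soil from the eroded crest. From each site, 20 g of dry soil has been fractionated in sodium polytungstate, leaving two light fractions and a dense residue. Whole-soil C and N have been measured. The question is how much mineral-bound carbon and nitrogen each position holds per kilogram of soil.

Start with what the liquid does. It loads the particles with sodium while its high concentration keeps them clumped. Adding water lowers that concentration and raises pH, which probably explains why organic matter then escapes into solution, beyond the reach of a centrifuge.

Let M be the starting soil mass, H the residue's carbon and L the carbon washed away. A washed sample gives (H − L)/M. After three washes, L can be around a tenth of whole-soil carbon. It tends to be larger in carbon-rich soil, so it need not cancel between footslope and crest.

Now leave the residue unwashed. Its dry mass W includes salt of mass S and carbon concentration b. The analyser reads c = (H + bS)/W, so cW/M = H/M whenever b is zero. The same holds for nitrogen.

The procedure follows. Confirm that the powder contains no C or N, choosing a low-nitrogen grade. Aspirate the liquid, dry the residue at about 50 °C, record W, grind everything and report cW/M. Check the summed pools against the bulk values.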